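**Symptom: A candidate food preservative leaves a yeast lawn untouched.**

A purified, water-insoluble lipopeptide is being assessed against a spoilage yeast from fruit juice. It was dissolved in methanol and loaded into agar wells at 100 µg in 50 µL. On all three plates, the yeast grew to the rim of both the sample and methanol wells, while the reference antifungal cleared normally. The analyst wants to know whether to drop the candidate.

**Likely explanations.** The candidate may be inactive, but it may also have been loaded above its working range. A hydrophobic peptide can clear agar at a few micrograms and leave no zone at tenfold more. Poor solubility alone would merely make the zones level off, which is why a heavy load seems a safer test than it is.

**Remedy.** Test smaller amounts before rejecting it.

1. From the same stock, load 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL of methanol. Record the concentrations, which are 0.001, 0.01, 0.1, 1 and 2 mg/mL. Retain both controls.
2. If any amount inhibits, fill in twofold steps above and below the best one. Concentrate on the gap between the highest amount that works and the next that fails.
3. Separate well centers by the widest pilot zone's diameter plus a margin. The middle doses may need the most room.
4. Repeat the blank heavy loads next to an active dilution from the same tube. If only the dilution clears, neither spoiled material nor an insensitive yeast accounts for the blanks.
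5. Graph all doses, including those without zones, and state the lowest active, best and highest active amounts. Never fit a rising or saturating curve through a downturn.
6. Try related lipopeptides near that best amount first, but give each the whole series before rejecting it.

**If zones shrink at the top.** Inspect the wells for precipitate and run a broth series, reading every concentration. Continued inhibition in concentrated broth samples would point toward poor delivery through agar. Neither check is a validated diagnostic.

**Limits.** This behavior is unexplained, and the evidence for it is narrow and antibacterial, so your own series must show whether it applies to yeast. If zones grow steadily, analyze them normally. If none appear, report no inhibition over the tested range under these conditions.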